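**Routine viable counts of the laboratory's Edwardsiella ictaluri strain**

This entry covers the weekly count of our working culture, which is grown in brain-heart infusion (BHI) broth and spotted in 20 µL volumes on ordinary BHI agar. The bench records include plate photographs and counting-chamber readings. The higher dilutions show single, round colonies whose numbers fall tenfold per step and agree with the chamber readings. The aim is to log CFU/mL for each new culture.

1. **Keep using ordinary BHI agar.** E. ictaluri sometimes grows as patches on it, probably because scattered cells cannot cope with peroxide. In that event, counting plates need 100 U/mL bovine liver catalase, and selective media must be judged against supplemented agar. Here, single colonies follow the dilutions and match the chamber readings, so scattered cells are evidently growing.
2. **Prepare tenfold dilutions from at least three cultures.** Replicates reveal how much cultures vary. Mix each tube and change tips to limit carryover.
3. **Spot 20 µL volumes on one batch of plates.** A shared batch keeps recovery comparable. Let the drops soak in so that they do not run.
4. **Incubate at 30 °C and inspect the next morning and at 48 hours.** Use the stable count, since small colonies are easily missed early.
5. **Score spots with distinct colonies.** Merged colonies lower the count. Multiply the mean by the dilution factor, divide by 0.02 mL, and log the result as CFU/mL without further adjustment.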